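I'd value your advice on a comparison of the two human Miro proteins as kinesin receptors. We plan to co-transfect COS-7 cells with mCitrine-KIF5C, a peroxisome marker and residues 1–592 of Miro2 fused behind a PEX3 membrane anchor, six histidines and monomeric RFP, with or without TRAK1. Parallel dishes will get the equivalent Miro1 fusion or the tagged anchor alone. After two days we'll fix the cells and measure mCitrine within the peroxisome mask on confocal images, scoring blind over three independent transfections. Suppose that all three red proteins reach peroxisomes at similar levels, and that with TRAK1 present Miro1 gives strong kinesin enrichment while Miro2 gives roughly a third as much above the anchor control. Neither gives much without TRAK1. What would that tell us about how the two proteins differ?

The natural reading is that both proteins recruit KIF5C through TRAK1, and that Miro2 does so less effectively.

Could the Miro2 fusion simply be misfolded? Red fluorescence on peroxisomes establishes delivery and amount, but does not report on the folding of Miro itself. However, ending at residue 592 removes the membrane-anchoring tail while keeping both GTPase domains and the EF-hand region intact, and they still face the cytosol. Miro1 has the same overall architecture and works well with the equivalent cut, tags and anchor. Miro2 also recruits above the anchor control and needs TRAK1 to do it, which is how a functional receptor should behave. Misfolding would have to disable most Miro2 molecules while sparing the rest and sparing Miro1, and nothing here suggests that.

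The straightforward reading holds. At similar surface levels in these cells, Miro2 is a working but weaker TRAK1-dependent kinesin receptor, recruiting roughly a third as much KIF5C. That could reflect either less TRAK1 binding or less effective kinesin engagement by the bound TRAK1.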